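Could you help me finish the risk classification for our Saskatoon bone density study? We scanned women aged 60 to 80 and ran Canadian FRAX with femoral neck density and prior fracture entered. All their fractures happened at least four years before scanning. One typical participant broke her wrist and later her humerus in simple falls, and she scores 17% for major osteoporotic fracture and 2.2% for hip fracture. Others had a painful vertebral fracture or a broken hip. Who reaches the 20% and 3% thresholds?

Adjust before classifying, because FRAX's yes-or-no fracture input misses the lasting excess risk from multiple or vertebral fractures.

With two or more qualifying low-trauma fractures, multiply major fracture risk by 1.3 and hip risk by 1.7. Your participant reaches 22.1% and about 3.7%, crossing both thresholds. With one clinical vertebral fracture, apply 1.3 to major fracture risk only. A lone hip fracture, or any other single fracture, needs no change. Never apply 1.3 twice. The hip factor is imprecise, so repeat the classification with unadjusted scores as a sensitivity analysis.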